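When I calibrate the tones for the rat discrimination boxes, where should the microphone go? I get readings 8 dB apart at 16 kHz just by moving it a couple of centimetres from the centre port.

Put it where the rat's ears are when the tone plays, usually 2 to 3 cm back from the centre port at head height. Your 8 dB swing is most likely standing waves, since the wavelength at 16 kHz is only about 2 cm.

- Clamp a quarter-inch free-field microphone pointing at the speaker, with the box closed as for testing.
- Measure five or six spots within the space the head occupies, calibrate each frequency to the average, and record the range.
- To reduce the spread, angle the speaker and line reflecting surfaces with acoustic foam, out of chewing reach. If it persists, use warbled tones or narrowband noise if the task allows.

For frequency discrimination, also rove the level by about ±5 to 10 dB so that loudness isn't a reliable cue.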